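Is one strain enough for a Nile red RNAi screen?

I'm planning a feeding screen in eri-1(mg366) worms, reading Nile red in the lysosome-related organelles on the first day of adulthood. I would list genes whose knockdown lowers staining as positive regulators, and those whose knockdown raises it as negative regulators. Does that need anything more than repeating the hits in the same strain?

Yes, it needs wild type. Plenty of eri-1 hits just get smaller in N2, but some go the opposite way, and repeating them in eri-1 will never reveal that. RNAi against obr-2 raises staining in eri-1 and lowers it in N2, so your rule would give it either label depending on the strain. Why this happens hasn't been worked out.

Put your hits through four biological replicates in N2. Express each as a log fold change from the same strain's empty vector, plot N2 against eri-1, and pick out consistent sign changes. Rerun those in both strains at once, with shared bacterial cultures, matched stages, empty vector, and pgp-2 RNAi as a control that should reduce staining. Check for arrest and gut damage as you score.

Use your labels for hits that keep their direction. If a disagreement goes away in the joint run, put it down as a likely run effect. If it holds in healthy worms, keep the gene, state what each strain does, and name its role only after testing a mutant or rescue.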